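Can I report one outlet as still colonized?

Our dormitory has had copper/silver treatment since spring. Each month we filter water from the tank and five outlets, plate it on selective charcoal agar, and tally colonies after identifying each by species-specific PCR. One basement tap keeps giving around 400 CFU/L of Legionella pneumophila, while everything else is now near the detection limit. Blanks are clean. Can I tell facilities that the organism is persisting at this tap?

Yes, report it. A lone stubborn outlet can be misleading when counts rest only on browning or cloudiness, as in Legiolert trays, because other bacteria living at that outlet can produce the same change. Those wells need their contents identified before anyone trusts the number. Your counts already consist of colonies individually identified as L. pneumophila, so you know that the organism is both present and alive. Send facilities the concentrations and dates, have them act under the building's water management plan, and resample after the corrective work.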